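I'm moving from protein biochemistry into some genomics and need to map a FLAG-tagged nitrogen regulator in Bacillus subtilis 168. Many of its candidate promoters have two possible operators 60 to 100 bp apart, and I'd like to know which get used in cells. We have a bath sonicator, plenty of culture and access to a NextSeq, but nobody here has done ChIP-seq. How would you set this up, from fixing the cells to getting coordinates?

I'd use ChIP-exo, because ordinary ChIP-seq tends to merge operators 60 to 100 bp apart. It adds an exonuclease step that trims DNA up to the bound protein.

Confirm that the tagged regulator functions, ideally at its native locus. Grow three replicates under activating and nonactivating nitrogen conditions, plus an untagged control. Fix 50 ml at mid-log with 1% formaldehyde for 15 to 20 minutes, quench with 125 mM glycine and wash cold. Lyse with 2 to 4 mg/ml lysozyme for 20 minutes at 37°C, then sonicate cold to 100 to 300 bp, checking decrosslinked samples from a time course. A cleaning bath is usually too weak.

Save some input and incubate the rest overnight at 4°C with about 25 µl of anti-FLAG M2 magnetic beads. First run an ordinary ChIP-qPCR, looking for roughly tenfold enrichment at a likely target. Then follow the ChIP-exo 5.0 protocol for the on-bead steps and library preparation.

Collect about 5 million read pairs per sample, align to NC_000964.3 with Bowtie2 and call sites with ChExMix. Occupied operators show paired, opposite-strand pileups of read 1 starts.

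If ChIP-exo proves troublesome, shear to 100 to 200 bp and analyse paired-end ChIP-seq with dPeak. Make those libraries by ligating adapters to the purified DNA, since on-bead Tn5 tagmentation can blur the strand pattern that locates each site. Either way, confirm key promoters by mutating each operator separately.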